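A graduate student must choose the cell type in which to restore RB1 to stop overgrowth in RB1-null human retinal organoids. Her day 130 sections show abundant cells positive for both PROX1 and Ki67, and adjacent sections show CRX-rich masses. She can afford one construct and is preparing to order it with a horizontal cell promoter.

1. Do these images justify that promoter?

They do not. Dividing cone precursors also express PROX1, so she could target the wrong lineage. Adjacent sections cannot identify individual cells.

2. What should she do before ordering?

She should stain nuclei, PROX1, Ki67 and a control-tested cone marker together, then score Ki67 separately in cone-positive and cone-negative PROX1 cells through z-stacks.

3. How does that guide her choice?

Mostly cone-positive cycling cells favor a cone promoter. Cone-negative ones need a VSX2 check for progenitors. The scheme lacks benchmarking, so single-cell sequencing is a useful cross-check.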